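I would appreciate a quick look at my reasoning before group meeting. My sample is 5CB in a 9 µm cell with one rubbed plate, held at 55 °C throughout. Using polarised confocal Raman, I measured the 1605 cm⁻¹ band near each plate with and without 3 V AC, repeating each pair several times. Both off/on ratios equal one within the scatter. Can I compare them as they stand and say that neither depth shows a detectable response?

Yes. Raw ratios mislead when a field reorients a liquid crystal, changing its refractive index and thus the focus by different amounts at different depths. At 55 °C, however, 5CB is isotropic, about twenty degrees above its clearing point. A few volts will cause no appreciable alignment or index change, so the collection efficiency cancels within each pair.

Average S_off/S_on at each depth, where S is the band area, and give confidence intervals from your repeats. Report no detectable response at either position, stating the temperature. No reference band is needed.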